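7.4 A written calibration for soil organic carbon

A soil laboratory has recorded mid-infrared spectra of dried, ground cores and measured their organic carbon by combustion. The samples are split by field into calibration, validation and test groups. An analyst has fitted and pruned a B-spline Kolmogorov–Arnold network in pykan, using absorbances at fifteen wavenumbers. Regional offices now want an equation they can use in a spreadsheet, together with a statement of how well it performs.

A spectral network can be reproducible while the equation extracted from it is not. Extraction assigns an elementary function to each edge and fits constants, apparently amplifying tiny numerical differences. Even with a fixed seed and a single thread, one extraction is only one draw from outcomes that may range from excellent to useless.

Prepare each extraction by sending the entire calibration group through the pruned network immediately beforehand. Otherwise pykan uses whatever activations it last cached, perhaps one mini-batch. After extraction, optimise all constants jointly for about 200 steps with the sparsity penalty off. These precautions can help, but failures remain possible.

The essential work is replication at two levels. Train about ten seeds, then rerun at least three about six times apiece, both within a process and in new processes. Cover the poorest seed and the one intended for release. Verify that the networks agree, which isolates extraction as the source of variation, and store each equation as it appears.

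For the validation soils, tabulate network accuracy, accuracy of the equation as printed, number of terms and fidelity:

F = 1 − Σ(e − n)²/Σ(n − mean(n))².

Here e is the equation's prediction and n the network's. Low F indicates a bad copy, whereas high F with poor accuracy points towards the model. Reject equations below about 0.5 and record them as failures. This tentative limit detects only disasters, so accuracy still matters.

Select the equation before examining the test soils. State its coefficients, seed and test score, with separate within-seed and between-seed medians, ranges and failure counts. Evidence across datasets and software versions is scant, so rely on your own counts.

Because the offices need a formula, also train with Chebyshev, power or Gaussian radial edges, which remove extraction altogether. Cross-validate the basis, seed before initialising weights, and scale inputs to [−1, 1] by training ranges, clipping and flagging anything outside. Expect comparable accuracy, though possibly more terms. This route is especially valuable with individual wavenumbers, which tend to convert less faithfully than latent scores.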